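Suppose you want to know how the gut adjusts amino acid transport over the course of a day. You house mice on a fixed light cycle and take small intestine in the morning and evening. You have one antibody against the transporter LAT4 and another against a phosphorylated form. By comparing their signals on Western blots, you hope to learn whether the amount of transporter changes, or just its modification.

A rushed preparation could have you mistaking breakdown for low expression. Scraping and freezing feels safe, yet it probably bathes ruptured cells in digestive proteases.

So clean first and lyse last. Wash the opened intestine three times in PBS without calcium or magnesium, rotate it in 2 mM EDTA for thirty minutes, and shake off intact villi into new buffer. Those are what you pellet and lyse. Stay near freezing, and inhibit both proteases and phosphatases. Daily phosphorylation differences survive this longer route. How much protein scraping costs is uncertain, so inspect a pilot blot for full-length LAT4 and fragments.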